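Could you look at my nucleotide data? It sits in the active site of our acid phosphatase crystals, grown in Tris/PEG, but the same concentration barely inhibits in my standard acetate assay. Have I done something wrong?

Probably not. Going on your description, my best bet is that the two experiments ask different things: the crystal is probably two or three pH units above your assay, and it has no competing substrate.

Start with pH. With some bacterial acid phosphatases, a nucleotide can inhibit at pH 8 yet do little, or even stimulate, at the acidic optimum. That may be because pH changes the charge on both the nucleotide's phosphate and the active site, and it may not hold for your enzyme. Repeat the assay in acetate at pH 5, MES at pH 6 and your crystallisation buffer, measuring Km in each and using more enzyme as activity falls. Stop with NaOH, since nitrophenol colour depends on pH, and compare each rate with a nucleotide-free control at the same pH. Include any metal ions from the drop, and try one set with PEG.

Substrate competition is easy to check alongside. Standard assays often use pNPP well above Km, and at ten times Km, a competitive inhibitor present at its Ki removes only about 8% of the activity, even though it would fill half the sites without substrate. In each buffer, drop the substrate to Km or below and titrate the nucleotide up to 5 or 10 mM, using a pH-adjusted stock. If low substrate restores inhibition in acetate, it was competition. If inhibition appears only at higher pH, confirm it in a second buffer to rule out Tris itself, then measure Ki at that pH.

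The third possibility is that your nucleotide is a substrate, as many are for acid phosphatases. It could survive in the crystal at high pH but be consumed in acetate, especially during a preincubation. Incubate it with enzyme and no pNPP, then measure phosphate with malachite green against a no-enzyme blank. Look at an omit map too, because weak or disconnected phosphate density could mean you've trapped the nucleoside or hydrolysis products. If it does turn over, add it together with the substrate and take early rates, or use a non-hydrolysable analogue.

If none of that explains it, measure binding directly by ITC in both buffers, or by thermal shift if protein is scarce. Weak binding in solution would still be compatible with a good structure, since crystal contacts can stabilise a ligand, so check whether a symmetry neighbour touches it.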